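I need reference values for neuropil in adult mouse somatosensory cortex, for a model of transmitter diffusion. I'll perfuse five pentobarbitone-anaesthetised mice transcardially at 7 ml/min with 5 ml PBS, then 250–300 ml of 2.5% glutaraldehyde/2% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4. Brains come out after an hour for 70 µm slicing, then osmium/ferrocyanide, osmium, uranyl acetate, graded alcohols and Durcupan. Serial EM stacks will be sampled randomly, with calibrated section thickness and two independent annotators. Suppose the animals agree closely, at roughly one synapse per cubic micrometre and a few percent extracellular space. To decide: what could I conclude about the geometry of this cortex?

Aldehyde perfusion does not stop tissue instantly. As oxygen delivery fails and membranes are cross-linked, ion gradients collapse, and salt and water move from the extracellular space into cells. Dehydration and embedding then shrink the tissue overall. The stacks record the geometry after both changes.

Could this be small enough to ignore? Extracellular space occupies roughly 20% of living cortex, so a few percent represents a severalfold loss in the very quantity that a diffusion model depends on. Every mouse undergoes the same distortion, and agreement between animals, random sampling and careful annotation cannot reveal it.

Synapse density is affected less, but shrinkage pushes it upward. For illustration, 10% linear shrinkage removes about 27% of the volume, so one synapse per cubic micrometre would correspond to roughly 0.7 in life.

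I could conclude that these values describe fixed, embedded neuropil reproducibly, and that the synapse density is of the right order. I could not treat the extracellular fraction, gap widths or closeness of glia to synapses as living values. Using them would exaggerate transmitter concentrations outside the cleft and distort spillover. Uniform rescaling would not repair this, because the compartments change unequally.

For the model, I should use a volume fraction near 0.2 and a tortuosity near 1.6, correct synapse density for measured shrinkage, and take local geometry from rapidly high-pressure frozen, freeze-substituted tissue.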